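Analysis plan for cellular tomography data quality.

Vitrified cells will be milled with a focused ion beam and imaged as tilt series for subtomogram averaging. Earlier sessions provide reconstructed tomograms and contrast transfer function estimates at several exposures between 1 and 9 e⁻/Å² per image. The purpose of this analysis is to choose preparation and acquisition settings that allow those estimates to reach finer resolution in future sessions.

Lamella thickness will be the variable we adjust. Across these exposures, additional electrons are expected to increase fit confidence while leaving the resolution limit of untilted images largely unaltered, so scores will not guide the decision.

For every series, we will pair local tomogram thickness with the fitted resolution at zero tilt to the lamella plane. A plot of these pairs will determine how thin to mill. Exposures will be compared only at matched thickness. Since causation is unproven, newly milled specimens will be checked for both reduced thickness and extended fits.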